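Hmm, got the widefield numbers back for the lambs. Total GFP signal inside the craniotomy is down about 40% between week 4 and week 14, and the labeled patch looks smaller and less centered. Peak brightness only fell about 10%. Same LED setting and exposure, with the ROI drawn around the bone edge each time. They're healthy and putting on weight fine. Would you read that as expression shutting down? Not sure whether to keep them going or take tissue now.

No, I'd suspect that the patch is slipping under the bone edge as the skull grows, or that new bone is covering it. Shutdown should dim the peak more and wouldn't readily move the patch off center. Your ROI follows the bone, so it may sample different cortex each time.

Align both sessions on surface vessels and compare background-subtracted intensity only in cortex visible in both. Steady brightness with a patch cut off at the rim supports this. A 10% drop could just be dural thickening or LED drift, so add a fluorescent standard.

I'd keep them going. If the matched region keeps fading, take one for histology, sampling well beyond the opening and staining for GFP and inflammation.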